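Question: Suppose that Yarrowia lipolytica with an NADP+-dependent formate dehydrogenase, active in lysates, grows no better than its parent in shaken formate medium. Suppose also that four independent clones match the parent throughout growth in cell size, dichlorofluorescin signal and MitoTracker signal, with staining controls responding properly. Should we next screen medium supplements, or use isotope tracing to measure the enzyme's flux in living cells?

Best answer: An unlucky transformant is the first thing most people would blame, but four independent clones agreeing makes that unlikely.

Activity without improvement can also mean that harm is balancing help. On formate, an NADPH-supplying enzyme can generate enough reactive oxygen species to cancel its growth advantage. That varies among labs and has to be checked strain by strain.

Your panel would already be that check. The explanation requires the construct to increase oxidative stress, which should raise the dichlorofluorescin signal and lower the mitochondrial one. With neither changed in the very cultures that disappoint, there is no added stress for an antioxidant supplement to relieve.

Choose the tracing. Lysate activity shows what the enzyme can do with generous substrates, so find out whether it actually supplies NADPH inside the cell. If it does, examine ATP supply and assimilation next.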